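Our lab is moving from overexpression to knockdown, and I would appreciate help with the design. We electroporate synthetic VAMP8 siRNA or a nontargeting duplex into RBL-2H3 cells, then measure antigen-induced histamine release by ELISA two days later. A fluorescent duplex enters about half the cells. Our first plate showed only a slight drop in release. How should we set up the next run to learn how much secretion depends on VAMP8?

Co-electroporate an empty neomycin-resistance plasmid with each duplex, rest the cells for 24 hours, then give both groups 0.6 mg/ml G418 for one day. Your ELISA also collects histamine from cells that missed the siRNA, which masks the knockdown. Cells taking up plasmid tend to take up siRNA too, and this brief exposure can raise plasmid carriers to almost 90%.

Double your starting cells, wash at 48 hours, and sensitize equal numbers of survivors. Normalize released histamine to total histamine. Validation is limited, so blot for VAMP8 with and without selection.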